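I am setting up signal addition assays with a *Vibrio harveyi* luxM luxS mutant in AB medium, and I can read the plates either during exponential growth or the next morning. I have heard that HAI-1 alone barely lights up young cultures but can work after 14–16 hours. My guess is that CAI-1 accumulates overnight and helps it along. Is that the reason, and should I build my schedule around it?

It could be, but that has not been shown. These mutants keep the gene for making CAI-1, whose activity in wild-type cultures is low during exponential growth and high in stationary phase. However, older cells might become more sensitive to HAI-1 regardless of CAI-1. The reports of late induction also involve other strains, and findings vary by laboratory.

The early effect is clear in one strain at least. There, HAI-1 gives roughly a thousand times less light than equimolar AI-2, yet about doubles the output from low AI-2.

To see what your cells do, dilute three separate overnights 1:100 in AB. Split each among vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 and the combination. Measure light per OD600 at mid-exponential phase and again at 14–16 hours. This will tell you which schedule works, whatever the cause.

Choose one read time from those measurements and hold it fixed. If the early wells show a boost despite little light from HAI-1 alone, take the same-day schedule and assay HAI-1 on top of low AI-2.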